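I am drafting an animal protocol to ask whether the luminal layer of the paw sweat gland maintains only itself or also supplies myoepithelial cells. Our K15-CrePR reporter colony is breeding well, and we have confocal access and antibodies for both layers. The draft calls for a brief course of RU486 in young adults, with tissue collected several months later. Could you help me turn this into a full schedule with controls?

The usual approach is to wait for mature glands so that multipotent progenitors escape labeling, but K15 appears to lose selectivity as the glands mature. Adult induction marks myoepithelial cells directly, even when it lasts only two days. Approaching half of the cells with an active K15 promoter may be basal by then, though the share among Cre-labeled cells may differ. Because they persist for months, they would look like the very conversion you are testing for.

The most important change is therefore to induce in pups and lengthen the chase.

1. Establish a dose that pups tolerate, and give RU486 daily from postnatal day 5 through day 9. Give vehicle to other litters and house them separately.
2. Take baseline paws on day 22. Stain luminal cells for K8 or K18, and myoepithelial cells for smooth muscle actin or p63.
3. Acquire confocal stacks. For every mouse, calculate the off-target fraction as labeled myoepithelial cells divided by all labeled coil cells.
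4. Go forward only if this is close to zero and luminal labeling clearly exceeds the vehicle level. Otherwise, reduce the dose on the same days or validate another luminal driver.
5. Keep induced littermates without further RU486 until your endpoint, such as day 180. Collect vehicle animals of the same age, since leaky recombination can accumulate in either layer.
6. Compare endpoint with baseline, keeping separate counts for coil, duct and epidermis. Entertain a luminal origin for myoepithelial cells only if their labeling exceeds what initial contamination and leak could explain.

Findings are mixed across laboratories, and dose or reporter sensitivity may explain some of the age effect. Verify it with a small adult-induced group carrying the same reporter, which should show label in both layers. Avoid sliding the treatment later for convenience, because the period between days 9 and 21 is unmapped.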